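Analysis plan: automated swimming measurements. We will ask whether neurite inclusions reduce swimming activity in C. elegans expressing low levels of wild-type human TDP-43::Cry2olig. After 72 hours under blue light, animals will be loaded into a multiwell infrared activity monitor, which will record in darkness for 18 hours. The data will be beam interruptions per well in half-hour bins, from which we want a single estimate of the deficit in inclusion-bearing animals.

Recording will begin at lights-off, and the primary estimate will use only the first six hours. In this worm model, neurite inclusions last that long and appear immobile in one-minute photobleaching tests, but vanish after about twelve dark hours. We expect the same in wells, so an 18-hour average could blend periods with and without inclusions.

Because laboratories report differing results, we will verify the window under our liquid conditions. Separate cohorts, each imaged once to avoid reactivation by blue light, will be sampled at 0, 6, 12, 18 and 24 hours. We will count inclusions per fixed length of intact neurite at constant settings, against age-matched unilluminated siblings.

Mean activity per well will be compared with that of dark-reared fusion animals and illuminated Cry2olig-only animals, since each construct can affect movement independently of induced TDP-43 inclusions.

Bins after any decline will be analyzed as a recovery experiment, without presuming that function returns. If counts fall before six hours, we will close the primary window ahead of that fall.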